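Dear student,

Dividing phosphorylated AKT by total AKT is meant to correct for how much of this enzyme a sample contains. Yet lengthy treatment with some inhibitors lowers the total, and nobody knows why. The ratio then exaggerates the rise in phosphorylation.

Urine analysts likewise divide by osmolality to allow for wateriness. A long drink lowers osmolality while leaving certain signals untouched, and these appear to increase. In each case, a fall in the reference masquerades as a rise in something else.

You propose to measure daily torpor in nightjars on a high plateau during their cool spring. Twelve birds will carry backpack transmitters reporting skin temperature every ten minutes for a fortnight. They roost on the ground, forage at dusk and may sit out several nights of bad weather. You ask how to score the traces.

You will also need a reference from within each subject, and if it drops with the response, the response gets obscured. A bird's "normal" temperature is your total AKT. Set it too low, and the bird seems warmer than it is, so torpor goes uncounted.

Bats at cool sites can stay cold for days and even at emergence, which spoils both modal and pre-departure anchors. I only suspect this in nightjars, so look at whether their dusk readings reliably reach a warm plateau. Meanwhile, borrow the unvalidated bat rule: take each bird's 80th percentile over the fortnight and subtract 3°C. Confirm that the percentile falls among truly warm readings, which must make up more than about a fifth of the trace. To establish the margin for birds, record metabolic rate alongside skin temperature in a few.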